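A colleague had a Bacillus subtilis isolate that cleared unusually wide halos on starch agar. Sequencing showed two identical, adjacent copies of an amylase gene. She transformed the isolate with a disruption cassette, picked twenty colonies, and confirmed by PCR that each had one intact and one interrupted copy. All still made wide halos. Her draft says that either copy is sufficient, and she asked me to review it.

The claim is premature, because all twenty colonies could be the same knockout. Identical copies can yield mutants at very different rates, and the one responsible for the halos may never have been hit. She should map every clone, pairing a cassette primer with one upstream of the duplication for copy one, or across the junction for copy two. If both mutants turn up with the duplication retained, she can compare halos directly. Otherwise, she should test the missing copy's upstream region in a reporter against the native promoter. A stronger signal would implicate that copy, although proving it necessary requires disrupting it.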